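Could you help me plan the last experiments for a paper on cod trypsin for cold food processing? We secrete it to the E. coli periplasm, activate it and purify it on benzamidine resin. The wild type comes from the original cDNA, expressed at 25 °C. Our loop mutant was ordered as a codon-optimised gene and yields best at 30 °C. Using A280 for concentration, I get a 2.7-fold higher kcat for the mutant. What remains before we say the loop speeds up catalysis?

First remake the comparison. Codon usage and expression temperature can move an identical protein's apparent kcat severalfold. Benzamidine may retain impaired trypsin, which A280 then counts.

Introduce the loop mutation into the original cDNA, changing nothing else. Express both genes at whichever temperature gives the wild type higher specific activity, with identical host, induction and purification. Grow more culture if yield suffers. Make independent preparations, titrate their active sites, and calculate kcat = Vmax/[active sites]. Credit the loop only if its advantage exceeds the spread between preparations.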